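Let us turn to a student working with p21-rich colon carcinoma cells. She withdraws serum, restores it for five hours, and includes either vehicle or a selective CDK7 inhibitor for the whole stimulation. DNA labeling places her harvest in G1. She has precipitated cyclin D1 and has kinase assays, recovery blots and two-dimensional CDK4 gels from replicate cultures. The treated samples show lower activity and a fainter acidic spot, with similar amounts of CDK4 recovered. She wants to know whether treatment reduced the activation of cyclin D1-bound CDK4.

You may remember that a cyclin D1 precipitate can mislead us after palbociclib. That drug binds CDK4 itself and should wash away on the beads. It also seems to leave the active complexes free of p21. Phosphorylation and activity then persist in the cyclin precipitate and fall in the p21 precipitate, even while pRb phosphorylation is suppressed in the cell.

But look at what she added. Her compound inhibits CDK7, which acts upstream to promote phosphorylation of CDK4 at T172. With that treatment, the loss does show up in cyclin precipitates. Washing cannot supply a phosphate that was missing when the cells were lysed. So she can analyze her experiment in the ordinary way.

First, she confirms on her blots that cyclin D1 and CDK4 were recovered, and she records the amounts. This excludes a failed precipitation as the reason for weak signals.

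Second, she identifies the most acidic CDK4 form, which carries the T172 phosphate, and divides its intensity by the sum of all the CDK4 forms in that sample. She uses unsaturated exposures so that the fraction is meaningful.

Third, she subtracts background from the kinase signal and divides by recovered CDK4. That gives her activity for a given amount of enzyme.

Fourth, she compares both ratios with their matched vehicle values across her replicate cultures. If both are consistently lower, she concludes that treatment reduced activation of cyclin D1-bound CDK4.

She needs no p21 precipitation or depletion to reach that conclusion. Her claim concerns the cyclin D1 pool, and she has measured that pool directly. Whether CDK7 acts on it directly or partly through another kinase would be a separate question. For the question she asked, the straightforward reading is correct.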